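CTF fit resolution on lamellae follows thickness, not dose

In cryo-electron tomography of FIB-milled cells, raising the dose per image does little for poor contrast transfer function (CTF) fit resolution. In untilted lamella images, going from about 1 to 9 e⁻/Å² improves signal-to-noise and the fit's confidence score while leaving the maximum fitted resolution roughly unchanged. A higher score does not mean that the fit extends further.

Assess the two outputs separately. Fit the motion-corrected image at effective zero tilt, allowing for lamella pretilt, with Gctf or CTFFIND4, and record both score and resolution. Then align the series by patch tracking, reconstruct it and measure local thickness in IMOD. This diagnosis needs no new data.

Local thickness limits the fitted resolution, and thinner areas fit further. Thickness accounts for only part of the variation, about a third at 1–2 e⁻/Å² and more at higher doses. Thick specimens produce more inelastic and multiple scattering and span a wider defocus range, but which effect matters here is unknown. Thick areas may also be more contaminated or less well vitrified, so milling a poor area thinner might not rescue it. Selecting areas that are already thin makes sense either way.

To check your own data, plot fitted resolution against thickness at similar dose and defocus; where thinner areas fit further, favour them, and try a few thinner lamellae alongside your usual ones as the first change. Without that trend, examine fit settings, drift and contamination, and compare two doses at matched thickness before altering the milling.

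The pattern holds for untilted images of Dictyostelium discoideum lamellae on an energy-filtered 300 kV Krios G4, at about 2 Å per pixel and 2.5–5 µm underfocus. Treat it as a starting expectation for other cells and microscopes. It is untested at high tilt, outside this dose range and in thin purified samples, where dose could still matter.

Buying dose per image with coarser tilt steps also has a cost. At fixed total dose on lamellae, 5° and 10° increments give larger alignment residuals and poorer ribosome template matching than 1–3°. Template matching finds ribosomes as well in a 3° series as in a 1° series, for about a third of the acquisition time.

By default, collect dose-symmetrically in 3° steps over ±60° from the pretilt, at about 3.2 e⁻/Å² per image, and investigate poor CTF fit resolution by measuring thickness first.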